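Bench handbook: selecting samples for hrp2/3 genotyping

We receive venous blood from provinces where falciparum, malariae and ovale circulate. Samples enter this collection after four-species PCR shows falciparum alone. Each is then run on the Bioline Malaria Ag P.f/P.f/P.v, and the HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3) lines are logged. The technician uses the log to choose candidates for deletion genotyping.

1. Check the control line, because an invalid cassette cannot be interpreted.
2. Read T2 alone as HRP2-negative falciparum. In untyped blood it would mean unresolved species, since malariae and ovale appear usually to give that pattern. Reports of this are mixed, so check against PCR when handling such blood. Here, PCR has already excluded both species.
3. Send these samples for hrp2/3 genotyping as usual, because a missing T1 makes them reasonable candidates.
4. Report a deletion only after genotyping, since low antigen levels can also leave T1 blank.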